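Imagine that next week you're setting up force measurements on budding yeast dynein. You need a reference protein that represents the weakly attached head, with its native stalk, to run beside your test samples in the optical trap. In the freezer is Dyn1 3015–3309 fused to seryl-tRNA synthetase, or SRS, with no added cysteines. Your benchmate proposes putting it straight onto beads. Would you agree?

Recall when this protein gets people into trouble. It has sometimes been labeled 85:82, the stalk register associated with strong binding. That register really belongs to 3019–3309. Add four residues, and the helices align as 89:82, the weak form. Anyone trusting the name gets a protein that binds microtubules some nine times more weakly, and recruits less She1, than Dyn1 3097–3220 grafted onto SRS's own coiled coil. For strong binding, they should use that graft, or keep the stalk with 3019–3309 cross-linked through K3077C/A3250C in non-reducing buffer.

Now, what did I ask you for? A weakly attached reference. The register that would spoil their experiment is exactly the one yours requires.

Do you at least need a cross-link to hold it there? You don't. This fusion lets go at the same low force with or without a cross-link in that register, so engineering one would gain you nothing here.

Your benchmate is right. Thaw it, put it on the beads, and measure your baseline.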